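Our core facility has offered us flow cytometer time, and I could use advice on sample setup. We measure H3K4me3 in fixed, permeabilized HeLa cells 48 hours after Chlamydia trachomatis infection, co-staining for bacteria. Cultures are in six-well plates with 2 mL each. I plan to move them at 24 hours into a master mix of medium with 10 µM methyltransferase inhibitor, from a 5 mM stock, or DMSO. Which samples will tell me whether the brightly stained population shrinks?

Histone hypermethylation late in this infection reflects feeding history, whichever instrument reads it. Your master mix is also a meal, and fresh medium at 24 hours partly dampens the mark. The DMSO sample would control for this fairly, while hiding that your bright population had already faded.

1. Skip the master mix. Calculate stock volume as culture volume × target / (stock − target), giving 2,000 × 10 / 4,990, or about 4 µL.
2. Premix that with 100 µL taken from the culture, add it back, and rock. Treat DMSO cultures the same way.
3. Include untouched cultures and cultures given only fresh medium. Run all four conditions infected and mock, in triplicate.
4. Gate single cells, and report intensity and the percentage above twice the matching mock mean.
5. Read the untouched infected samples first. The fresh-medium samples then show the cost of feeding, and the DMSO samples show whether your addition avoided it, which is expected but needs checking.
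6. Compare inhibitor with DMSO in both channels, because reduced bacterial load can itself lower methylation.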